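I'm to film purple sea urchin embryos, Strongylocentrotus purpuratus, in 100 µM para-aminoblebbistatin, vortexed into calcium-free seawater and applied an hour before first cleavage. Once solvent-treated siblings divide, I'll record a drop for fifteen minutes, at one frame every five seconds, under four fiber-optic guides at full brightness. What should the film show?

Underdosing would be the usual worry, since 50 µM permits substantial furrowing, but we'll have twice that.

I'm less easy about pouring light into a sample whose behavior depends on a compound staying active. Strong illumination can alter molecules and warm their surroundings, so recording a condition can end it. Even a photostable compound has only earned that name under certain exposures.

Here the compound restrains myosin, and my lamps will shine throughout. I could come away with a film of cleaving embryos and blame a perfectly good inhibitor.

With this drug, 5–7 minutes of such lighting can in fact lift the block without washout, apparently by inactivating it, though heat may contribute. So I expect prompt furrowing, and possibly complete division. To document arrest, I'll keep the culture under foil, withdraw 200–300 µL at intervals, photograph each sample briefly in dim transmitted light, and discard it. If I also make the bright film, I'll label it as recovery and compare it with treated siblings kept dark at the same temperature.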